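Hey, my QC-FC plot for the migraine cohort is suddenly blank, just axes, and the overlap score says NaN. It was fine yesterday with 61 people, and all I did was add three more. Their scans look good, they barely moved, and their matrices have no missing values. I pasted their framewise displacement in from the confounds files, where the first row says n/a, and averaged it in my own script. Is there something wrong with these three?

Your three participants are almost certainly fine. The likely culprit is that first n/a, which is normal because the first volume has no earlier one to be compared with. If your script reads it as NaN, an ordinary average returns NaN for each new person. QC-FC correlates mean framewise displacement (FD) with every connection across participants, so even one NaN makes every correlation NaN, leaving nothing to plot or score.

Print the 64 mean FD values. If the last three are NaN, recompute them without the first row:

- In Python, read the file with pandas.read_csv(path, sep="\t", na_values="n/a") and call .mean() on the framewise_displacement column, which skips missing values. For a NumPy array, use np.nanmean(fd).
- In MATLAB, use mean(fd, 'omitnan').
- In R, read the file with na.strings = "n/a" and use mean(fd, na.rm = TRUE).

Check that the first row is the only missing value, since these commands would also hide gaps from a bad paste. Treat all 64 people the same way, too. If the original 61 had that row set to zero, their means will be very slightly lower, so it is simplest to recompute everyone directly from the confounds files.

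If all 64 means are already valid numbers, look for a missing covariate, such as age or sex, if your QC-FC adjusts for those. Then check for participant IDs that don't match between the motion table and the matrices, because a merge can silently introduce NaNs. Should neither turn up anything, rerun the original 61 and add the new people one at a time to find where it breaks.

Once it is fixed, the plot should look much like yesterday's, and you can keep all three. It is worth adding a line that stops the script and names the participant whenever a mean FD is not finite.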